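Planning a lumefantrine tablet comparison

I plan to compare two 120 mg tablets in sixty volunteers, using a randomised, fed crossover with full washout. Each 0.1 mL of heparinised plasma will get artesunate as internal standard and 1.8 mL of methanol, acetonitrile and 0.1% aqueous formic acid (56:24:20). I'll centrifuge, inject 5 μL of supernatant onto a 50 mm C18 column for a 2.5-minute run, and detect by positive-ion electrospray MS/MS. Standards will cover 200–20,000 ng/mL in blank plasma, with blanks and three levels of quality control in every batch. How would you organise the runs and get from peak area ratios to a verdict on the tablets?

Let's start with what could bend a peak area ratio. Precipitation leaves phospholipids behind, and on a short column they could elute with lumefantrine and alter its ionisation, while artesunate, eluting elsewhere, wouldn't compensate. But we dilute about nineteenfold and inject only about a quarter of a microlitre of plasma, so the effect should be modest. Each volunteer is also their own control: a donor who reads 15% low does so on both tablets, and the ratio survives. To mislead us, suppression would have to follow the formulation, which is unlikely with identical meals and randomised order. The usual validation in six plasma lots, plus lipaemic and haemolysed plasma, covers this.

Next we look at the bottom of the range. We want to quantify down to 5% of the peak, so 200 ng/mL suits peaks of 4,000 ng/mL or more. That is plausible for a fed four-tablet dose, but for a single tablet we should add lower standards, mainly to follow the tail and confirm washout.

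So we can run this as planned, keeping both periods from each volunteer in one batch, with blanks, standards and interspersed low, middle and high controls. We fit area ratio against concentration, typically with 1/x² weighting. At least 75% of standards must fall within 15% of nominal (20% at the lowest), as must two thirds of controls, including half at each level. From the back-calculated profiles we take Cmax and the trapezoidal AUC to 72 hours, which suits the long half-life. We analyse their logarithms with sequence, subject within sequence, period and formulation in the model, then back-transform the formulation difference. If the 90% confidence intervals for both geometric mean ratios lie within 80–125%, we declare the tablets bioequivalent under fed conditions.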